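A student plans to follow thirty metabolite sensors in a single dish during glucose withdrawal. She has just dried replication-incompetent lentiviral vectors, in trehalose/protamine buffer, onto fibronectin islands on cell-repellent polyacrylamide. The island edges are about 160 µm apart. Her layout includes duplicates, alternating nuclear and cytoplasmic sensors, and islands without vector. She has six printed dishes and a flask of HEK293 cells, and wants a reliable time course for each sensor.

**1. Should she wash away loose vector before seeding, or unattached cells afterwards?**

She should do neither, because each wash can increase cross-contamination. Reasoning from free diffusion suggests that leftover vector would readily cross such narrow gaps, but dried vector appears to remain largely on the surface and transduce the cells that land on it. A wash may dislodge vector, or weakly attached cells carrying it, and deliver them next door. Removing unattached cells is also unnecessary, since the polyacrylamide already restricts growth to the islands.

**2. What should she do between printing and imaging?**

She should hold the dishes on ice and use them that day, since freezing substantially reduces transduction. She gently adds cells in complete medium to the unrinsed surface at about 40% confluence and leaves the dishes still for 30 minutes at room temperature. She then moves them smoothly to 37 °C and 5% CO₂ in that same medium. Imaging follows on day two or three, before the cells form easily detached mounds around day four. Established arrays tolerate perfusion, so she can withdraw glucose during imaging.

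**3. How can she tell whether it worked?**

On the vector-free islands, she divides fluorescent cells by total cells to estimate contamination. Duplicates should agree, nuclear and cytoplasmic signals should keep to their own islands, and cells within an island should respond together. A few cells relocate regardless, so she down-weights pixels whose time course disagrees with their island's before averaging.

If contamination is high, she looks first at liquid handling and overgrowth. The case against washing is qualitative, comes from one laboratory, and has an untested explanation. She should compare rinsed and unrinsed dishes from one print run if she changes cells, buffer or substrate, and adopt a rinse only if it does better.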